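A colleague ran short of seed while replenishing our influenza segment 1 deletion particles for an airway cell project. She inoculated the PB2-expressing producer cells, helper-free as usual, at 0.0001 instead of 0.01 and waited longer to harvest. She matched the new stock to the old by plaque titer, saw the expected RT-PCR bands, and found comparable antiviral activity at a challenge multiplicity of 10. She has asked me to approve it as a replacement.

I would hold approval, because all three checks could pass a stock that is over tenfold weaker. With PB2 coming from the cells, plaques should form without the interfering segment. Her dilute inoculum favored single-particle infections, allowing particles without that segment to propagate. The gel shows only that some particles retain it, and such a strong challenge flattens potency differences.

She should retest both stocks in non-complementing cells at a challenge multiplicity of 0.01 and titrate the output by plaques on those cells. Hemagglutination would count defective progeny too. She should also quantify the deleted segment in released particles with junction-spanning RT-qPCR and divide by the mean of segments 5 and 8. Concordant references with a reduced ratio would point to loss, although bulk RNA cannot prove it. Replicates are necessary, given assay scatter of 40–50%.

If the replacement falls short, she should try tenfold inoculum steps between 0.1 and 0.0001, each collected at peak plaque titer, and keep the most suppressive condition, consulting RNA and titer together.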